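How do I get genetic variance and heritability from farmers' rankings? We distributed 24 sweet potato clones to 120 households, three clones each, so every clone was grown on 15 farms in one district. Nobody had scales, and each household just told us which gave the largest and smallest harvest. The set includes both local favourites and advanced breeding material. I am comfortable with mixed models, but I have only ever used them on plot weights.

You can do it in two stages, but your replication may be the deciding issue. About 30 farms per clone generally suffice when the genetic standard deviation (SD) is less than twice the residual SD. At larger ratios you may need over 100.

With 15, a wide spread will tend to be underestimated. Your best and worst clones will rarely suffer an upset, so their scores will have enormous variances. You might expect those extreme scores to inflate the SD, but a weighted model nearly ignores them.

1. Fit a Thurstonian model, which treats each ranking as the order of unobserved yields with normal errors. Fix residual variance at one and a reference clone's mean at zero. The estimated means, m, are then in residual SD units.

2. Invert the observed information matrix for covariances. Find quasi-variances, q, by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]². These barely depend on your reference.

3. Plot q against m. Expect a U, but worry if its ends explode, even when the optimizer converges. List clones ranked always first or always last, which have no finite estimate. Don't drop them, as that narrows the spread too.

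4. Fit mj = intercept + gj + ej by REML, with random clone effects g and weights 1/q. The square root of the variance of g is your genetic SD.

5. Calculate Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise clone differences. Expect less than weighing would give. Values below about 0.25 are unreliable and may be overstated.

6. Simulate your allocation at several true SDs, including some above your estimate. Rank the values, rerun both stages, and record bias and failed fits.

That last check matters because the thresholds rest on a narrow range of single-environment simulations and supply no general correction. If it shows substantial bias, recruit more households or publish just the clone order.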